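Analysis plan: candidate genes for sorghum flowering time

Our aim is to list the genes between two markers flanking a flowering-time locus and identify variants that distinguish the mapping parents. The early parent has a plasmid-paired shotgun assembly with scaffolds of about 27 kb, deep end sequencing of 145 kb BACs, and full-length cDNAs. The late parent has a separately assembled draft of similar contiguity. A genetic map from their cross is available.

The gene list depends on local scaffold order, which we will establish before using BACs. A 145 kb link passes over several 27 kb scaffolds. Used directly, even abundant links would split neighbors among interleaved chains, and genes on a chain lacking markers could drop off our list.

After checking collinearity against the map, we will align the parents at an identity threshold suited to their single-copy divergence and chain hits into unique anchors. Early-parent scaffolds lying consecutively on a late-parent scaffold will be joined, given two supporting observations. The late draft can span our breaks because it mostly breaks elsewhere. It will contribute order, orientation and approximate gaps only, as imported bases would mask the variants we seek. BAC linking and map anchoring will follow.

Before extracting genes, we will check for excess span against a genome size derived from the original scaffolds and unassembled reads, review marker order, and look for cDNAs stranded on unplaced pieces. Borrowed joins within the interval will be flagged, because they could hide an inversion.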